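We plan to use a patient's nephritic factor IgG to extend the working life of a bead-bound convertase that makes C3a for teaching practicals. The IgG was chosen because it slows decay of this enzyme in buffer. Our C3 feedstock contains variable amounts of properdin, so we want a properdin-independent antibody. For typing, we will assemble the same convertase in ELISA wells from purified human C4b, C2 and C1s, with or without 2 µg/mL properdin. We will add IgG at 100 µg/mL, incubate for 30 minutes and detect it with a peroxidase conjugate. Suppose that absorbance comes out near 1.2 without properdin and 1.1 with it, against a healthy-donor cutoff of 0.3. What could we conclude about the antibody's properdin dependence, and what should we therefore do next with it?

We should start with which enzyme we have. C1s, C4b and C2 make the classical convertase, C4b2a, so an IgG that stabilises it is behaving as a C4 nephritic factor. The familiar division into properdin-dependent and properdin-independent factors concerns the alternative convertase, C3bBb, which properdin binds and stabilises. We would not expect C4b2a to need it.

The readings fit that expectation. Both 1.2 and 1.1 are well above the 0.3 cutoff, and we have no reason to interpret the small gap. Could the wells without added properdin contain some anyway? With purified components and IgG, appreciable carryover is unlikely, and this enzyme offers no established role for it.

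Could we be detecting binding to C4b alone, or a saturated signal that hides a difference? The ELISA cannot exclude either, and binding does not prove stabilisation. However, we already know that this IgG slows decay of the same enzyme in buffer, which is the function we need.

The remaining difference is that our beads will meet C3, whereas the wells do not. Some newly formed C3b may attach to the beads and recruit properdin from the feedstock. Building an alternative convertase there would also require factors B and D, which we are not adding. C3b deposition might affect bead performance over time, but it would not make the antibody require properdin.

We can therefore treat the IgG as properdin-independent for this convertase and go ahead with it on the beads, without further typing or removing properdin from the feedstock. We can be confident of that reading, and should expect a longer working life with little effect from the varying properdin content.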